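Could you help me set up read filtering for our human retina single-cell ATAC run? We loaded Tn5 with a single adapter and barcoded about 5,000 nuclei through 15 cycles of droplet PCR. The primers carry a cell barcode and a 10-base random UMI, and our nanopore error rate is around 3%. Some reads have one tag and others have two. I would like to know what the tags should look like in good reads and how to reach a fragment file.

Good reads with two tags will usually show the same UMI twice. Independent priming would predict one match in a million, but your strands have complementary adapters and probably form a brief hairpin, letting the untagged end copy the tagged one. Fifteen cycles should not erase this, and filtering out matches could cost half your data.

1. Extract both tags and reverse-complement one. Reconcile the cell barcodes, setting aside irreconcilable pairs as possible chimeras.
2. Plot the edit distances between paired UMIs, then repeat after shuffling UMIs within cells. Put your cutoff between the near-zero peak and the broad peak, where few shuffled pairs pass. Demanding identity would recognize only (1−0.03)^20, or 54%, of true copies.
3. Let matched UMIs correct each other, using base qualities to settle disagreements. Keep unmatched and single-tag reads too.
4. Confirm that matched reads have varied UMIs and align once. An insert followed by its reverse complement is a separate artifact.
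5. Collapse duplicates by cell barcode and insertion coordinates, since repeated priming can give one fragment several UMIs.

Around four-fifths matching is a guide from only one platform, so calculate your own fraction. If matches are scarce, inspect orientation and extraction first.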